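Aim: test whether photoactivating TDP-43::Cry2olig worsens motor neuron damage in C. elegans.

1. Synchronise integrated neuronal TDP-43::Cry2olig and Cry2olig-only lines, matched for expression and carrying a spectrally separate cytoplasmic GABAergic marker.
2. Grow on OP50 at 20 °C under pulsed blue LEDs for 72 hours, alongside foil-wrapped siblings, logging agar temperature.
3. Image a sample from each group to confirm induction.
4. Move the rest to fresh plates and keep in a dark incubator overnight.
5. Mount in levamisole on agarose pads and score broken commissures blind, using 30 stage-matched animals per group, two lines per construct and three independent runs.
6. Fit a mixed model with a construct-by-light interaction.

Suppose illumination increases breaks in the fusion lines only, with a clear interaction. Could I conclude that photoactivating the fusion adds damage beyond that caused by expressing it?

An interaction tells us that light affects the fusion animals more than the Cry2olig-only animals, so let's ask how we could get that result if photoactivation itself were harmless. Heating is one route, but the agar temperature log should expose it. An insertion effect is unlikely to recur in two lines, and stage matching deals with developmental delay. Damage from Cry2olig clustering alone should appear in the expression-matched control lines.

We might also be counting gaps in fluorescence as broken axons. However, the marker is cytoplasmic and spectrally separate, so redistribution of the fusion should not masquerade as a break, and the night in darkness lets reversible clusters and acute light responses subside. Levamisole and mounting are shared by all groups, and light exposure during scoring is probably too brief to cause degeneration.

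Does it matter if the fusion's own inclusions also disappear that night? It would if the morning assay needed them to be present. Here, induction is confirmed before the dark interval, and we score broken commissures, which record damage already done. Any overnight repair would tend to shrink the difference. General injury from blue light is also a poor explanation, since Cry2olig-only animals receive the same exposure without gaining breaks.

The result would therefore support added damage from photoactivating the fusion, measured against foil-wrapped siblings that carry the burden of expression alone. It would not identify the toxic form of TDP-43, show whether breaks arose during or after illumination, or establish that the damage is permanent. Nor would it show that inclusions survived until scoring. Findings on their lifetime are mixed, so we would need to check that in these lines before making a separate claim about persistence.

I would go ahead as planned and, given that interaction, conclude that photoactivating the fusion adds damage beyond expressing it under these conditions.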